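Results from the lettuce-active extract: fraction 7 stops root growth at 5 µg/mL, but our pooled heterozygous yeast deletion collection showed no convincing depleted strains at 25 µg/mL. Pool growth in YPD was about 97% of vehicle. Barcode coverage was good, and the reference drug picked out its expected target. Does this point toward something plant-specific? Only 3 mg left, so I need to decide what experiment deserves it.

No, not yet. At 97% of vehicle growth there was probably too little selection, as these screens usually need about 10 to 20% inhibition. Efflux, poor uptake or rescue by YPD could all hide a conserved target.

- Spend about 0.3 mg on 100 µL dose curves up to 200 µg/mL, comparing wild-type and pump-deficient yeast in YPD and minimal medium. Run the minimal medium at both pH 4.5 and 6.5, since an unknown compound could work better at either.
- Repeat the pool, in small volumes, only if you find conditions that inhibit its parent strain. If only pump-deficient cells respond, select and sequence resistant mutants.
- If yeast stays unaffected, which still would not exclude a conserved target, use 0.3 mg for Arabidopsis phenotyping and metabolite rescue in multiwell plates.

Reserve at least 1.5 mg for LC-MS, NMR and purification. Run the LC-MS first, since it takes micrograms and may reveal a known phytotoxin.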